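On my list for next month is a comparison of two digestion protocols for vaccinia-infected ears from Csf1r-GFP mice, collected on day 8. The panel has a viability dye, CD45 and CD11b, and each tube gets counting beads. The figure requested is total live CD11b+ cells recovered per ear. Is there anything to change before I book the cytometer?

The usual approach is one pooled gate, which misleads when it is labelled "monocytes/macrophages". In vaccinia-infected ears, Ly6G+ cells can share Csf1r-GFP, F4/80 and CD68 signals with monocytes, so that label calls for a Ly6C and Ly6G split.

My endpoint, though, is all CD11b+ cells. Both subsets belong in it whatever their origin, and I would only add them back together. I'm not gating on GFP, so reporter-negative cells are counted too. I'll keep the panel and compare the protocols by bead-corrected counts of live CD45+CD11b+ singlets.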